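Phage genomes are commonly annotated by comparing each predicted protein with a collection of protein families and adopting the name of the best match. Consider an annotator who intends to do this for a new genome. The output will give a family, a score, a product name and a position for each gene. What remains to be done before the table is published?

Scan the table for normally single roles that appear twice, such as the small terminase. A family can be misnamed, and a high score shows only similarity to it. Question the out-of-place copy first, searching its profile against known structures and reading its neighbors. If both support the label, keep it. If they conflict, only a small domain matches, or checking is impossible, report the function as uncertain. If a broad match and the neighbors agree on another function, and another gene fills the original role, assign that function as putative and record the original label.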